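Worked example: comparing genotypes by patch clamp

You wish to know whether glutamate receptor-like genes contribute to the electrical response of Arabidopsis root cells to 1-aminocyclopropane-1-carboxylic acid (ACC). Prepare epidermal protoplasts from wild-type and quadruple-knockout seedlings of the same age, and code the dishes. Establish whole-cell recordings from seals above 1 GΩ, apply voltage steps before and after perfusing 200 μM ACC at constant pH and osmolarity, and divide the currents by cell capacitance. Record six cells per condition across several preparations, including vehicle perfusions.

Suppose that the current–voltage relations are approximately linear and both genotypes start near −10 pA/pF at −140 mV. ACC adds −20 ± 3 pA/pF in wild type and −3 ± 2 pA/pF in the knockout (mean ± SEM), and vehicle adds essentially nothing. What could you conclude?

I'll start with the ACC leaving the perfusion line. At 200 μM in a flowing bath, one protoplast cannot appreciably deplete it, and because it is mostly a neutral zwitterion at constant pH and osmolarity, it should barely disturb the recording conditions. At the membrane it could bind a receptor or be carried inside, where it could be conjugated, oxidized to ethylene or lost into the pipette. Proton-coupled uptake would itself carry current, and a metabolite might be the active signal. These routes leave the mechanism open, but any of them would still have to depend on the deleted genes to explain the difference.

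Next I follow the charge, which can cross the membrane or escape around the seal. A linear current–voltage relation could be leak. For a cell of roughly 10 pF, a 1 GΩ seal passes 140 pA at −140 mV, so leak could account for much of the baseline. Subtracting the baseline removes stable leak, however. To mimic the response, seals would need to gain roughly 1.4 nS specifically during ACC perfusion and almost exclusively in wild type. Matching baselines, flat vehicle responses and coded dishes make that unlikely.

Finally, dividing by capacitance corrects for cell size. What I have left behind is the wall, the neighbouring cells and some soluble cytoplasm, so the number describes dialysed epidermal protoplasts, with the same limitation in both genotypes. The difference is 17 pA/pF with a standard error of about 3.6, which is convincing with six cells each.

I would conclude that the deleted glutamate receptor-like genes, taken together, are needed for most of the ACC-evoked inward current under these conditions, roughly 85% by the means. The knockout's remaining response is not clearly different from zero. The experiment does not identify which gene matters, which ions move, or whether ACC directly gates these channels.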